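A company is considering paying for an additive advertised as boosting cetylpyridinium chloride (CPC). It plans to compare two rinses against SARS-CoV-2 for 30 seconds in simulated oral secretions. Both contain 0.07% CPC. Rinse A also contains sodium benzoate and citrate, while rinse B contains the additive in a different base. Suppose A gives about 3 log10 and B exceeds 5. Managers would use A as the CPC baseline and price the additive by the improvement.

**1. Would the gap show that the additive is worth buying?**

No. CPC at 0.07% already exceeds 5 log10 unaided under these conditions. Benzoate lowers its virucidal activity, so A is a misleading baseline. The apparent advantage, about a hundredfold or more in surviving virus, could arise with an additive that does nothing.

**2. Which measurements would support a fair price?**

Measure 0.07% CPC alone as the true baseline. Then test it with benzoate, with citrate and with the additive, each separately at its product concentration, at one pH, soil load and contact time. Subtract the baseline log reduction from each mixture's. A negative difference shows suppression, and a positive one shows added activity.

**3. What if CPC leaves no detectable virus with or without the additive?**

The assay's limit then conceals any difference. Dilute both solutions equally or shorten both exposures until survivors can be counted. The company should pay only for a useful gain over plain CPC, and otherwise develop a benzoate-free prototype without the additive.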